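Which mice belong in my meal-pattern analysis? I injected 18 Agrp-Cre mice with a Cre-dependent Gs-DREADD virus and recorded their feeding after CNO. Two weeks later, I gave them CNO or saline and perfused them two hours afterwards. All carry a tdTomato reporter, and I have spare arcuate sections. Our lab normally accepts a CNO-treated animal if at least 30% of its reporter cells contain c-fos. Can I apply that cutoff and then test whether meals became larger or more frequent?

**Best answer:** That cutoff could discard nearly every mouse with a working receptor, leaving a meal analysis of animals whose c-fos was high for other reasons, such as hunger. In AgRP neurons, Gs can phosphorylate CREB and increase feeding for days without detectably inducing c-fos. The cutoff suits Gq, which induces c-fos without a detectable rise in phosphorylated CREB (pCREB).

Immunostain the receptor's tag, and decide inclusion from correct arcuate expression while blind to feeding. Never exclude a mouse for lacking c-fos.

Then confirm signalling by staining your spare sections for pCREB. For each mouse, calculate 100 × (pCREB-positive tdTomato cells) / (all tdTomato cells), and compare CNO with saline. This works best if the mice were freely fed and perfused early in the light phase, because fasting raises pCREB. Add reporter-only mice given CNO to check for drug effects. You can then analyse meal size and frequency in all correctly targeted animals.

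Evidence for this staining pattern is thin and covers one dose and time, so report c-fos alongside pCREB as a secondary measure.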